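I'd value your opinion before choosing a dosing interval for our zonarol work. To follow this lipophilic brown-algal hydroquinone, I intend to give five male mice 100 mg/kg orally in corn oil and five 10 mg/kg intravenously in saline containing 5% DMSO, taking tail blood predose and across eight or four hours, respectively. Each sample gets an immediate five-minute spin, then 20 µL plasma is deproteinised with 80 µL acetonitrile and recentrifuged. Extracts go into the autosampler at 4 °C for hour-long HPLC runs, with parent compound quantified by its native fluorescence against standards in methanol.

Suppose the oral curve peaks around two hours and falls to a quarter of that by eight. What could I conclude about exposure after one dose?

Your assay follows unchanged zonarol, so the curve reflects absorption against distribution and elimination. Hydroquinones can oxidise, so could handling create that decline? Plasma sits for only minutes before acetonitrile removes the enzymes, and chilling slows the remaining chemistry. The queue could last a few days, but even a 20% loss confined to the late samples would only make a 3.6-hour half-life look like three hours.

I'd conclude that zonarol is absorbed and circulates for at least eight hours, with two halvings in six hours giving an apparent half-life of roughly three. Your intravenous curve will show whether slow absorption from oil sets that pace. Eight-hourly dosing is a reasonable start if roughly fourfold swings are acceptable.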